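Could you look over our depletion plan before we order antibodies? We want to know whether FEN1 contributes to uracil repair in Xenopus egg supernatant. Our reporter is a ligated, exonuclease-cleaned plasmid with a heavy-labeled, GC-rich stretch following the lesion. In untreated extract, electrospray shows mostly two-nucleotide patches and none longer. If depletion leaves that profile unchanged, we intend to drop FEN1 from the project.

Your reporter may suppress the very products you need to watch. Ligated circles are relaxed, and egg extract makes almost no long patches on them. An unchanged profile would therefore say little about FEN1's role in longer synthesis. I would proceed in this order.

1. Give half the reporter gyrase and ATP for about three hours at 37°C, with the other half as a mock control. Phenol-extract and precipitate each, then verify supercoiling on a chloroquine gel.
2. Establish both baselines near 150 nM plasmid and 1.5 µg/µl protein, without pre-cutting the lesion. Expect patches above 2 nt to dominate on supercoiled DNA. Support for that expectation is slim, so confirm it before buying antibodies.
3. Add a version with lower downstream GC content, which also favors long patches, and a 5′-labeled version to catch upstream excision.
4. Compare depleted, mock-depleted and add-back extracts on both topologies. Match protein concentrations and follow repair to completion.

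Judge FEN1 under conditions where the control extract demonstrably makes long patches.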